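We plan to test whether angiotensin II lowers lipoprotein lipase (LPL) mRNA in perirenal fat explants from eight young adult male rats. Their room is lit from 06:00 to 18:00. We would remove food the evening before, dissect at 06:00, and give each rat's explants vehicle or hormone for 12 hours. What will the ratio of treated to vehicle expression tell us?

That ratio reflects both the hormone and the donor's state at collection. Suppression appears in fat from fed rats taken 6 or 12 hours after lights-on, but is undetectable at lights-on, at mid-dark or after a 12-hour fast. Your plan combines two unresponsive conditions, so even an active hormone should give a ratio near one. Extra rats would only estimate that ratio more precisely. Whether about two days of preculture removes the timing effect is unclear. It follows that you should leave food available until euthanasia and dissect at noon.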